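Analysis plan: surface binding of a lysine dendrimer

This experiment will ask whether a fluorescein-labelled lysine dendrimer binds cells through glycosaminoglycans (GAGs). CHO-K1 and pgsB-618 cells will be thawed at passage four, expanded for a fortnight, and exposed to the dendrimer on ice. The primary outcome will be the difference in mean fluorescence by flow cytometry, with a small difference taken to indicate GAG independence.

Both lines will undergo anti-heparan sulfate staining by flow cytometry at the passage used for binding, with a viability dye and secondary-only control, an hour after trypsinisation. Low passage is insufficient assurance, because positive cells in a mutant stock can become the majority during a fortnight's expansion and erase most of a true difference. Acceptance requires a positive parent and a mutant histogram with no positive subpopulation. A mixed stock will be subcloned or replaced with verified cells, and binding repeated, before we draw any conclusion about GAGs.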